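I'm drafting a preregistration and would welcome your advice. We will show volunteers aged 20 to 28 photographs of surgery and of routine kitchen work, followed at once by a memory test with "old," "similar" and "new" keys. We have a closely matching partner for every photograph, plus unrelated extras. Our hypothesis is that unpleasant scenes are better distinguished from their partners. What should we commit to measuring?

Commit to two scores. For young adults tested immediately on scenes, negative pictures come out ahead when "similar" answers to lookalikes earn credit, and neutral pictures come out ahead when "new" answers do. Registering only one would build its ranking into your conclusion.

Show each study photograph for 2.5 seconds. Test 26 repeats, 26 partners and 26 unrelated pictures per category. Explain to everyone that "old" means identical, "similar" means resembling something studied, and "new" means completely new.

For every volunteer and category, calculate:

- P(similar | partner) − P(similar | unrelated)
- P(new | partner) − P(new | repeat)

Each term is the proportion of that picture type receiving that answer. Report both scores, all response proportions, and recognition, P(old | repeat) − P(old | unrelated).

Register that matching rankings let you proceed, while opposing rankings will be reported as dependent on scoring. In the latter case, your first follow-up will be a forced choice between each original and its own partner, with fresh volunteers.

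More arousing lookalikes draw more "similar" answers in this task. Before crediting unpleasantness, have independent raters judge every picture's arousal, and compare the higher and lower halves of the surgery set.

The scientist replied, "Why would the scores flip? And would knowing that change what we register?"

The expert answered, "The cause hasn't been pinned down. Perhaps 'new' combines spotting a change with forgetting the original. Or perhaps emotional lookalikes simply feel more familiar, nudging people from 'new' to 'similar' without any better memory for detail. That would matter for which score to trust, but the plan is the same under either explanation, because the two scores can't settle it themselves. Register both, and make any claim of a winner after a disagreement conditional on the independent test."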